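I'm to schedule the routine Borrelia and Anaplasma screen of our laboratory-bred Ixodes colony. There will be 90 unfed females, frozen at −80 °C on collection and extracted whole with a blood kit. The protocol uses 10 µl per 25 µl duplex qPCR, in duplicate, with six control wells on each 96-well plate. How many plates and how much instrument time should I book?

Most people would ask about DNA decaying in storage, but immediate deep freezing takes care of that.

I notice that extract makes up much of each reaction. Substances purified alongside DNA can block amplification and produce false negatives, which would mean reruns. In ticks pulled off animals, even flat ones, this can erase a target completely in some extracts. Laboratories' findings are mixed, so with such ticks I'd use about 2 µl and check it by counting each target's spike failures in dozens of extracts.

But that trouble is tied to ticks collected after attaching to a host. Mine are unfed, laboratory-bred females, which amplify normally at 10 µl.

I'll keep the protocol as written. Ninety ticks in duplicate need 180 wells, and each plate has 90 free after controls. I'll book two plates, back to back, for one afternoon.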